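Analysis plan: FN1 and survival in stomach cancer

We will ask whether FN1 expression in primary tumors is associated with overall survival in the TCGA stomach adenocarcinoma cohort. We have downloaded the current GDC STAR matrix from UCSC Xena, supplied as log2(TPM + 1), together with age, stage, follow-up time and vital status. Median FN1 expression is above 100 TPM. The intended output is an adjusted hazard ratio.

One quantification will be used. A second becomes important for genes near or below 1 TPM, where reads are so scarce that pipelines can rank the same patients differently and change the survival conclusion. FN1 is about a hundred times above that level, so a few reassigned reads will hardly move its values.

We will keep one primary tumor per patient, standardize the supplied log values and fit a Cox model adjusted for age and stage. After checking proportional hazards, we will report the hazard ratio per standard deviation, its 95% interval and the data release.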